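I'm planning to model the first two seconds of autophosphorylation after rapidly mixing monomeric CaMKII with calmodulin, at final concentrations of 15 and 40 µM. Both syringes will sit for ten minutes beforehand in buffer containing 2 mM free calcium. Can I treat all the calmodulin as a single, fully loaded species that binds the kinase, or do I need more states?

Yes, a single fully loaded species is enough here.

Extra states matter when calcium is limiting and the readout takes seconds or less. Under those conditions, calculating full calmodulin at equilibrium and letting nothing else bind can predict around a hundredfold more autophosphorylation than a model that follows each lobe over time.

Your readout is fast, but both syringes contain 2 mM free calcium. The calmodulin is therefore loaded before the reaction starts, and mixing leaves calcium saturating throughout. Partly loaded forms contribute too little to justify tracking them.

Set the initial fully loaded calmodulin to 40 µM and the free kinase to 15 µM. Write mass-action equations for their association and dissociation, let the calmodulin-bound subunits pair, and use a phosphorylation rate of about 1 per second within pairs. Keep those protein-binding steps kinetic, since the proteins first meet at mixing. You can treat calcium as constant. Integrate that model over your two seconds and use it to fit the time course.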